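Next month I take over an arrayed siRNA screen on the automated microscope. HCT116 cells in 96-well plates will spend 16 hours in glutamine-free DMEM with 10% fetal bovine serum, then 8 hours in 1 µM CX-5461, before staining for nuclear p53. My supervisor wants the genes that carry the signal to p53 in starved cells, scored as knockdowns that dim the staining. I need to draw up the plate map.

To find knockdowns that remove a signal, I need a signal in the control wells, and this design won't give me one. Without glutamine, HCT116 cells don't raise p53 at 1 µM. They still make uL5 and uL18, but their pre-rRNA doesn't even drop. Using a microscope changes none of that, and I might misread dim nuclei as a block just before p53.

I'll use 10 µM, which brings back both responses. My setup plate gets vehicle, 1 and 10 µM, with and without 4 mM glutamine, plus AMG 232 wells to show what stabilised p53 looks like. Sister wells will go to RT-qPCR of the 5′ external transcribed spacer, so that I can read pre-rRNA beside nuclear intensity. Each medium gets its own vehicle baseline.

Bright nuclei at 10 µM could possibly reflect DNA damage, so I'll describe the response as nucleolar stress only if it needs uL5/uL18. Those two siRNAs go on every screening plate, with non-targeting and vehicle controls, and the library wells get 10 µM.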